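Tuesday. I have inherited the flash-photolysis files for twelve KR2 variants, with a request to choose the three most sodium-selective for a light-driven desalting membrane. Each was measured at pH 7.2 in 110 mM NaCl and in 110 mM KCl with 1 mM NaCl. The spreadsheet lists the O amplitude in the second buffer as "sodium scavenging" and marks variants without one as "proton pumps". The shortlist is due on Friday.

My ranking depends on what that second column means. Wild-type KR2 moves a little potassium at this concentration, and shows next to no O from 1 mM sodium alone at neutral pH. An apparent champion scavenger could therefore be the variant that accepts potassium most readily, and I would be selecting exactly the wrong property.

I need each variant in 1 mM sodium plus 110 mM N-methyl-D-glucamine, which is too bulky to be pumped, at matching pH and ionic strength. I will calculate O in potassium minus O in that reference and flag any excess as a potassium response.

I am also deleting the "proton pumps" labels. O can fade from a difference spectrum while transport carries on, so those variants stay in contention.

Not every lab sees the same behaviour, and mutants need not follow wild type, so I will titrate potassium at fixed sodium for the finalists. Friday's list stays provisional until I have whole-cell currents with each cation in the pipette.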